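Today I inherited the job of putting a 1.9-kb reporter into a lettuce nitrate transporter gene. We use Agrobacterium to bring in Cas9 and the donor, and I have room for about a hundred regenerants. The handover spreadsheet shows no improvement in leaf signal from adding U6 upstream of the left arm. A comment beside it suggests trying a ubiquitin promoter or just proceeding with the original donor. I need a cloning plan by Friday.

Both suggestions treat U6 as a failure, but the spreadsheet covers only one end and one direction. A promoter that is useless there can give a severalfold gain from the other end. Ubiquitin would make sense if I needed a long transcript, yet I only want to open the duplex, and early termination by polymerase III may not matter for that. The original donor worries me more, because I could fill every shelf and recover nothing.

So I need one new construct, with U6 beyond the right arm, reading antisense to the reporter. I will check that all three donors have guide sites around the entire module and an in-frame reporter containing an intron. Then I will infiltrate them with the same Cas9 and guides on three separate occasions, read activity after two days, and divide by the promoterless value. The highest ratio goes into culture.

If the leaf screen proves impractical, I will default to the right-end design. That preference has little evidence behind it and may not hold in lettuce. I also cannot credit transcription without an inactive-promoter control.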